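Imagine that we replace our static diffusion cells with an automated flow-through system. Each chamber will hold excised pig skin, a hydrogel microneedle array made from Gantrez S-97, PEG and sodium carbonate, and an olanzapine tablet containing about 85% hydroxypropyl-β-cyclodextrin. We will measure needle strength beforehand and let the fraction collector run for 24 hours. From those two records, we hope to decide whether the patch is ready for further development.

Whether a hydrogel needle comes out whole depends on the tablet that has been sitting on it. Neither of our records captures that. These Gantrez needles are strong when dry, and they survive a day under glucose. Give them a day under our cyclodextrin tablet, and they leave their tips in the skin. Pumping the buffer past the underside gives us no reason to expect otherwise.

Could we just use glucose? No, because olanzapine delivery then becomes undetectable. We change the gel instead. PVA/PVP, crosslinked with citric acid at 130 °C for three hours, stays intact under these tablets and delivers at least as much drug.

If you favor some other combination, make it earn its place. Load about five chambers with the real reservoir and five with glucose tablets, hold the buffer at 37 °C, and wait out the entire wear period. Lift every array the same way, then search both needles and skin under magnification. You want a dissolved reservoir and no lost tips. For today's patch, load the chambers with PVA/PVP.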